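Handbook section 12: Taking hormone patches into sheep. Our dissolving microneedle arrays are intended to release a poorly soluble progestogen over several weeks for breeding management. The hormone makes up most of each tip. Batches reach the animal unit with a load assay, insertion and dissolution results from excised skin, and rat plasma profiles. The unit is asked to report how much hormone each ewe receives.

1. Establish wear time on live ewes first, comparing 24, 48 and 96 hours with the final patch and dressing. Such tips may need days to detach despite dissolving quickly in soaked skin. Copying the rat schedule could overstate delivery more than tenfold. This warning rests on sparse minipig evidence, so sheep need their own check.
2. Inspect every used array under a microscope, and assay it with its dressing and skin wipes. Surviving tips full of hormone call for a longer trial period.
3. Image insertion on the animal where possible, because shallow penetration also leaves tips intact.
4. Draw blood just before removal, soon afterward, daily for a week and then weekly. Levels that collapse promptly suggest that little depot formed.
5. Calculate the absorbed fraction as (patch AUC / load) / (intravenous AUC / intravenous dose), where AUC is the area under the plasma curve. Subtracting residue from load counts stray losses as delivery. Assay site skin for unabsorbed hormone.
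6. Adopt the briefest tolerated wear giving absent tips, a residue plateau and lasting exposure, since together these indicate a depot.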